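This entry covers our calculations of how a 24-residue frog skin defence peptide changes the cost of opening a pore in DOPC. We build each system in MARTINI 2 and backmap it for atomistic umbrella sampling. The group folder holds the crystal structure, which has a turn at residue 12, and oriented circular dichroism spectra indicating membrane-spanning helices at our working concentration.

1. Assign every residue as helical, including residue 12, because the spectra describe the pore-bound state. The atomistic peptide can still bend.
2. Confirm that helical dihedral restraints run throughout. Copying the turn creates a hinge that can trap U shapes, raising the pore free energy by tens of kJ/mol.
3. Count spanning and U-shaped peptides before and after backmapping. U shapes can last microseconds, so profiles look converged despite them.
4. If affordable, test a hinged preparation and report it separately, because results from other labs are mixed and this default may not suit every peptide.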